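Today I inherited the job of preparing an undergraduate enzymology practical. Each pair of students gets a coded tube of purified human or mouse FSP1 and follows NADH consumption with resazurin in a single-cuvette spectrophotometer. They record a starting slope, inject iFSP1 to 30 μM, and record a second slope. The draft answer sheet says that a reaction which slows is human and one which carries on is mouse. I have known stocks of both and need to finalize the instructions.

I should lower the injection to about 2 μM and check it with dose-response curves for both stocks in these cuvettes. iFSP1 discriminates cleanly in cells, but 30 μM would probably slow purified mouse enzyme by two thirds, so everyone would answer "human". The likely IC50 values, near 0.3 μM for human and 13 μM for mouse, are only tentative for our setup. I will use the geometric mean of my fitted values, compare slopes against a solvent injection, and write the answer ranges from repeated runs of each stock.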